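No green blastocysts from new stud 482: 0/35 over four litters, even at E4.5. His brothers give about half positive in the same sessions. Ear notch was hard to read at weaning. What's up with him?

My bet is that 482 is wild type and was mixed up with a littermate when that notch was read. The odds of a transmitting heterozygote giving 0/35 are about one in 34 billion, and his brothers' embryos show that your imaging and timing are fine.

Take a fresh ear biopsy from the male actually in the stud cage, since the old DNA may belong to another mouse. Run the reporter PCR with an internal control, alongside a proven brother, a wild type and water. The result separates these possibilities:

1. If he is negative and the controls work, it was an identity or genotyping error. Retire him as a reporter stud and recheck any littermates recorded as wild type, because one may be the carrier you meant to keep.
2. If he is positive, he may carry a silent or altered reporter, which is more plausible with a random transgene than a targeted allele. PCR 10 to 12 of his blastocysts individually. If about half are positive but dark, he transmits it without expressing it, and I wouldn't breed from him. If your assay only detects GFP, also use an allele-specific one to check that he is from the right line.
3. If he is positive but none of the embryos are, suspect contamination of his sample or a failed embryo PCR, and repeat with embryos from a brother as controls. Germline mosaicism is only a serious candidate if these males are founders.

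Meanwhile, put your females with the proven brothers so that you don't lose more collections. Give 482 an unambiguous mark when you biopsy him, and flag his four litters in your records, especially if any of those embryos were used as negative controls. For future studs, a confirmatory biopsy when they move into their own cage costs far less than four litters.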